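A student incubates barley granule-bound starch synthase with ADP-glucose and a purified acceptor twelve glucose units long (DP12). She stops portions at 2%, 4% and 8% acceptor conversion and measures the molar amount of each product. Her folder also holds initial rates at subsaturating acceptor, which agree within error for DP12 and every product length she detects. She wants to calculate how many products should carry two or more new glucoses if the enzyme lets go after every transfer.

An enzyme that always lets go is distributive, and each addition requires a fresh encounter. Chains of length n are formed from length n−1 and lost by further extension. With molar concentrations c and relative rates k, this gives

dc(n)/dt = k(n−1)c(n−1) − k(n)c(n).

Separate values of k matter when growing chains cross a jump in activity, as they can between DP7 and DP8. Here the acceptor and its products react equally fast, so one k serves and the usual Poisson treatment holds.

Setting m = kt and solving successively gives the fraction of chains with j additions:

P(j) = exp(−m)m^j/j!.

Conversion is x = 1 − P(0), so m = −ln(1−x). The fraction of products extended more than once is therefore

F = [x − (1−x)m]/x,

which approaches x/2 at low conversion.

She should expect about 1%, 2% and 4% in her three samples. These predictions extrapolate to zero at zero conversion. A clearly positive intercept in her measured fractions would support repeated transfers per encounter on DP12.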